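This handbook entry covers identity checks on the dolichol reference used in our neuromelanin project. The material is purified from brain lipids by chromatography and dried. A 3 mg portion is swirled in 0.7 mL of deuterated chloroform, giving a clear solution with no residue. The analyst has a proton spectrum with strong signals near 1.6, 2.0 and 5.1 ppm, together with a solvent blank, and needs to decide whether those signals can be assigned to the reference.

1. Confirm how much of the sample entered solution. Washed neuromelanin needs repeated extraction and diffusion measurements because only about 5% dissolves in DMSO, letting traces released from the pellet look like major components. This reference dissolved entirely, so its impurities remain at their true proportions.

2. Use the spectrum already recorded. It represents the whole portion, and there is no pellet to extract again.

3. Compare it with the blank and mark residual chloroform, water and any other shared peaks. Take care near 1.6 ppm, because water in chloroform appears close by and can inflate that integral.

4. Assign the strong remaining signals in the ordinary way, from shifts and relative integrals. Signals near 1.6, 2.0 and 5.1 ppm are expected for dolichol. Log weak unexplained peaks as possible impurities.

5. Run COSY and HSQC if the identity is in doubt. The 5.1 ppm proton should correlate with protons at 2.0 ppm and carbon near 125 ppm.

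6. Accept the identification if these features agree, since one solution is sufficient for this check.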